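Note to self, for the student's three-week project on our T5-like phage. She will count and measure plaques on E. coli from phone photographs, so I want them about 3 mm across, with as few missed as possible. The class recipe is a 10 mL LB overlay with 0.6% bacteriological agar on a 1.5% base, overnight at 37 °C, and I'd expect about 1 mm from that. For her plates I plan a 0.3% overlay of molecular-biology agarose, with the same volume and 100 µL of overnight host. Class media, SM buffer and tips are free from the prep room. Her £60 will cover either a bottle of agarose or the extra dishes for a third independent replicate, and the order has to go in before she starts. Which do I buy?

A plaque grows while released phage can diffuse to cells that are still multiplying, and it largely stops when the lawn matures. A looser gel should therefore enlarge it. The planned overlay changes both the concentration and the polymer, however, and only the polymer costs money.

Agarose would earn its price if the charged fraction of ordinary agar were trapping the phage. Nothing here suggests that, and T5-like phages are routinely plated in agar. Agarose also generally makes a firmer gel at the same concentration, so it is not clearly the easier medium to move through. Its firmness would help handling, but 0.3% agar normally sets well enough on a solid base if treated gently.

Purity could even work against it. On reaching a cell, T5 needs calcium for efficient infection, and LB has none deliberately added. Impurities in agar may supply some, which agarose would largely remove. The agar base and the magnesium in SM could partly compensate, so lost plaques are only a risk, but it is an unattractive one when the aim is to miss as few as possible.

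Halving the agar concentration should provide the looser gel at no cost. Host cells may swim in it and blur plaque edges, and a threefold gain in diameter is not assured, but a 2 mm plaque is still measurable in a close phone photograph with a scale. Agarose would not guarantee 3 mm either, whereas a third independent replicate will certainly give her more information about variation between runs.

Buy the dishes. Make the 0.3% overlay by mixing molten class top agar with an equal volume of warm LB, keeping the planned volume and inoculum. Add about 1 mM calcium chloride if the prep room has it, and incubate the plates lid up so the soft layer cannot slide. Confidence is high in the purchase and in getting larger plaques, but only moderate in reaching 3 mm.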